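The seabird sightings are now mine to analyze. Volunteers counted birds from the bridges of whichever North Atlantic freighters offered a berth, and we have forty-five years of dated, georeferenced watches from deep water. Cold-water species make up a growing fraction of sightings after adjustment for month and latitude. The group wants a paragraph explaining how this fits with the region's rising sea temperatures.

I cannot assume that our observers experienced that rise. They went wherever the freight went, and a gradual move into colder longitudes could outweigh all the warming while also bringing different birds into view.

That is only a possibility until I test it. I will take one temperature grid and make two tables, one complete for the region and one matched to our watches and weighted like them. Both get the same regression on categorical month, centered latitude and year. If the year slopes and intervals show disagreement, my paragraph will describe the surveyed waters without crediting regional warming.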